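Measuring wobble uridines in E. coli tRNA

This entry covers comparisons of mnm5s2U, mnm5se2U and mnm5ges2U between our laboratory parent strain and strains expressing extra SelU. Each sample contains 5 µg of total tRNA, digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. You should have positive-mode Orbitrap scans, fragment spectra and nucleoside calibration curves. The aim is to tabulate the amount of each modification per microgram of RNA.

1. Put the product 154 Da above each nucleoside on your ion list, together with the free form and the uridine-containing dinucleotide. Thorough digestion cuts dinucleotides to several percent or less, but apparently creates this unidentified product along the way. Omitting it can leave you short even when digestion looks finished. Use these [M+H]+ values.

| Target | Nucleoside | Heavier product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

2. Inspect the run from beginning to end, since the forms may elute apart. Allow ±0.2 for the heavier product, whose shift is known only nominally, and tighten the window once you have measured its mass.

3. Accept a peak only if its isotopes fit, it yields modified-base fragments and it is missing from a blank containing just the enzymes. Wide windows also catch unrelated ions.

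4. Calculate total = Σ(area/response factor) over the three forms, and divide by the RNA mass injected. Each form needs its own factor. Our curves cover only free nucleosides, so mark any total that borrows their slopes as semiquantitative.

5. Repeat one sample at several enzyme doses and incubation times, because a trustworthy total stays level as material moves between forms. If possible, digest a known quantity of an oligonucleotide bearing the modification. Good recovery of added nucleoside is no substitute, as it never had to be cut from RNA.

6. Choose what to tabulate. Use the ordinary curves when the additional forms are negligible. When they are substantial and cannot be calibrated, validate a different digestion, list the free amount as a lower bound, or record only detection. Never apply a standing correction factor: the product rests on qualitative observations from a single laboratory, and its abundance is unsettled.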